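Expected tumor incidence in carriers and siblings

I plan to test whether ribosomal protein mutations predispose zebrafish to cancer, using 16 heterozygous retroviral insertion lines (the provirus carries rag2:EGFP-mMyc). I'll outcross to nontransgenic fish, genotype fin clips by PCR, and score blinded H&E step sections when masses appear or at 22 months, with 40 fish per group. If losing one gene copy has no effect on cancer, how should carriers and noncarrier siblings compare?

Carriers and their siblings should have equal tumor rates only if the insertion does nothing relevant besides disrupting the ribosomal protein gene. Each carrier inherits the whole provirus, however, so its effects also need weighing.

One possibility is that the provirus activates a neighboring oncogene. That depends on the insertion site and might affect an occasional line, but is unlikely to produce an excess across 16 independent lines.

The cargo is a much larger problem. The rag2:EGFP-mMyc cassette expresses mouse Myc in developing lymphocytes and is a potent driver of acute lymphoblastic leukemia in zebrafish, mainly of T cells. One copy can suffice, with disease typically spreading from the thymus within the first few months. Position effects or proviral silencing could weaken it in some lines, but it would have to be essentially silent to leave the comparison intact over 22 months. Since the cassette and the disrupted gene are inherited together, neither outcrossing nor PCR genotyping can separate their effects.

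Even if losing one gene copy has no effect, carriers should therefore develop many more tumors than their siblings, and much earlier. These should be mainly EGFP-positive lymphoid tumors, appearing on H&E as sheets of blasts in the thymus, kidney marrow and other tissues. Many carriers in well-expressing lines could die young, some before fin clipping, while noncarriers should show only a low background of mostly late tumors. Differences between lines could simply reflect Myc expression.

Testing the ribosomal genes requires alleles without Myc, such as CRISPR knockouts or insertions with inert cargo, compared with their wild-type siblings. If the existing lines must be used, screen for thymic EGFP from about one month and compare with the same cassette at neutral sites, matched for expression. That would only test whether the mutations modify Myc-driven leukemia.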